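A hasty reader, seeing that a "transfer-deficient" ATG2A mutant cannot rescue cells, would conclude that lipid transfer is essential. But this protein also holds membranes together, and such mutants can be poor at that too. Either failure might explain the result.

A similar trap awaits students of DNA replication. A mutation used to stop the origin recognition complex from breaking down ATP also weakens its DNA binding under demanding conditions. In both cases, activities share hardware, and the one that the experimenter aimed at takes all the blame.

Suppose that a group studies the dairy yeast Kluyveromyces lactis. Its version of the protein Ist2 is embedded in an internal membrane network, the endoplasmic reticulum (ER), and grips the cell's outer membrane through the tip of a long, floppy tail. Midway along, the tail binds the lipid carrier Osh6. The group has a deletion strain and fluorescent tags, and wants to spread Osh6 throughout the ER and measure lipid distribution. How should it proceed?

Snipping off the tip is tempting. Yet that would be another supposedly selective mutant, with membrane grip as the target and the protein's general health taken on trust. If both suffered, the group would wrongly attribute the lipid changes to moving Osh6.

In baker's yeast, Ist2 cut short at residue 877 can go astray and appear to clump. Supplying another outer-membrane anchor rescues it, so the tail seems to need fastening at both ends. Laboratories report mixed results, and in the dairy yeast this is only a suspicion.

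The group should image any truncation beside the intact protein and an ER marker. It should also pilot an untested alternative, attaching just the Osh6-binding region, equivalent to baker's yeast residues 704–761, to a dependable ER protein through roughly 40 spacer residues. A successful design should outline the nucleus and draw Osh6 there, while a copy with a disabled binding site should not recruit it.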